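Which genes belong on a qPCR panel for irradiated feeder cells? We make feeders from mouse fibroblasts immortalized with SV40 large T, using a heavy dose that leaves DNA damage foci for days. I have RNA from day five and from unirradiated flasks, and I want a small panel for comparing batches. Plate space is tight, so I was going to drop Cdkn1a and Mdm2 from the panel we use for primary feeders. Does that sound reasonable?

Keep both, and add Gdf15. Large T inhibits p53 but leaves its gene in place, so severe, lasting damage can still induce p53 targets and stop growth. I would expect them to rise, although that is an extrapolation from limited evidence on telomere uncapping. Test it by measuring all three against your unirradiated flasks, normalized to stable reference genes. Look for a shared increase, because Cdkn1a alone can rise without p53. Treating the line as p53-null could cost you some of your most responsive markers.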